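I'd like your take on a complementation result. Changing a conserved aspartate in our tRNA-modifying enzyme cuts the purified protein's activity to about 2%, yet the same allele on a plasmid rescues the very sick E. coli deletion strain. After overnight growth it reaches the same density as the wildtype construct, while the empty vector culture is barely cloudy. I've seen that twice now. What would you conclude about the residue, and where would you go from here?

I'd conclude that the aspartate is important for activity in vitro, and that the remaining activity is probably enough for growth when expressed from a plasmid. The results are compatible, since many modification enzymes are present in excess and overexpression can make up much of a fiftyfold loss. Overnight density also hides defects, because slower cultures catch up. You can't yet say whether the residue contributes to catalysis, binding or folding.

Start with growth curves from three fresh transformants per construct, diluted to an OD600 of about 0.01, and spot tenfold dilutions at 25, 37 and 42 °C. Fresh transformants matter because sick deletion strains readily acquire suppressors. Sequence the plasmid from a rescued culture to exclude a mix-up or reversion.

The most informative experiment is to measure the modification in exponential-phase tRNA, by nucleoside LC-MS or a suitable primer extension assay. Then test the allele at its chromosomal locus, or in single copy under its native promoter, checking protein levels by blot.

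If modification and growth both fall at native expression, dosage explains the rescue. If modification stays normal, the purified mutant may be unstable or missing a partner. If cells grow well without detectable modification, consider a second function such as tRNA chaperoning, and test it with a stable, completely inactive mutant.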